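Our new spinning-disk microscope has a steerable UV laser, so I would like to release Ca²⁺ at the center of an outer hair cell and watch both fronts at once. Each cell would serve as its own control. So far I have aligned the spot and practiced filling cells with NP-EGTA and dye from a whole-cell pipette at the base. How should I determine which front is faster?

Change the loading first. Even with a central flash, one front runs toward a pipette full of fresh chelator, which probably drains it and can make it seem slower. Pairing within a cell cannot cancel that bias. Use NP-EGTA AM and Fluo-4 AM at 20 µM apiece in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C, rinse, and uncage in cells with no pipette attached. Then compare the slopes of distance versus half-rise time on the two sides. Concentrations will be unknown, but both fronts will share the same loading.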